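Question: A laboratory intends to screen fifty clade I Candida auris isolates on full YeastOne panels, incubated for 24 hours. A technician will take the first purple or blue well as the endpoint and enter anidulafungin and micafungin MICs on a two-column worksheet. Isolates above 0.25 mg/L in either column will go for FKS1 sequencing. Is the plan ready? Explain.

Model answer: The endpoint uses a metabolic dye to represent growth, which can exaggerate resistance if inhibited cells remain active enough to change its colour. In C. auris this happens with caspofungin: a wild type can make that whole row pink, so its MIC must be found from a roughly 50% reduction in growth.

That error needs a caspofungin reading to enter the decision, and this worksheet contains none. For anidulafungin and micafungin, colour is the appropriate endpoint, and judging growth would miss more resistant isolates. The threshold is a suitable screening value, with sequencing to follow. The plan is ready, and both rows should be read by colour as written.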